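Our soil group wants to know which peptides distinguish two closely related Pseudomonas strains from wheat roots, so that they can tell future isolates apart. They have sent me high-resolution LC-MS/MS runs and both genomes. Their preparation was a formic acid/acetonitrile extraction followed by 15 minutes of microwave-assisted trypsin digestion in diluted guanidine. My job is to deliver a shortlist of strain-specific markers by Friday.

My shortlist can only include peptides that the search considers. Here, heavily miscleaved ones may predominate, and permitting just two missed cleavages could hide over half my identifiable peptides without a trace. Before comparing strains, I will see how many fragmented precursors, assigned or otherwise, exceed 3,000 Da, using M = z × (m/z − 1.0073). I will start at five missed cleavages and about 6,000 Da, widening length and charge accordingly. Since the gain is not guaranteed, I will also try two, three and four at 1% FDR, go beyond five if counts keep climbing, and choose markers where they level off.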